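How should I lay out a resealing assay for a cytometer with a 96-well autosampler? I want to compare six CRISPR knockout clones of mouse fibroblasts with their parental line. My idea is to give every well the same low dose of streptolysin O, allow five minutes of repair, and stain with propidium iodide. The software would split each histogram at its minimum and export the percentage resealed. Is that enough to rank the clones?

Give each clone a row with no toxin and three or four doses across 50–300 ng/ml, since one low dose can miss a defect. Your software will also call a right-shifted dim peak resealed, although those cells, like any with intermediate staining, have probably closed only partway.

Findings vary by lab, so test this on your plate. Overlay the wells and export two percentages, one cut at the minimum and one at the top of that clone's toxin-free population. Where the minimum misses shifted cells, start with the second cutoff, and rank by it if the extra differences replicate.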